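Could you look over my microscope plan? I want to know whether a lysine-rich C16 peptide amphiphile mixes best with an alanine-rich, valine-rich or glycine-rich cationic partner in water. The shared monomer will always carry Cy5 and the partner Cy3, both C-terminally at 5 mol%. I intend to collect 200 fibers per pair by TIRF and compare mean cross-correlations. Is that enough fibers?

More fibers won't remove label bias. Even with your loading and label position, exchanging the dyes between monomers changes the mean and distribution of the correlation in these fibers. Before ranking from images, run both assignments side by side, with several independent preparations. Assignment matters if preparation means differ clearly more between assignments than among repeats.

I would keep TIRF for coarse structure. Order the partners qualitatively without labels: look for nonadditive circular dichroism near 220 nm, then break ties by hydrogen/deuterium exchange, where converging monomer kinetics suggest mixing.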